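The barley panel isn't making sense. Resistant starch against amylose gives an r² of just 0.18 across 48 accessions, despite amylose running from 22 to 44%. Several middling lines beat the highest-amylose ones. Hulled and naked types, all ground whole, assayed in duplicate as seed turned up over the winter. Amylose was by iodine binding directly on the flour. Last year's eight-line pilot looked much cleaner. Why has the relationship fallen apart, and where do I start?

My first suspect is the amylose measurement. Iodine binding on whole flour reflects starch content as well as composition, so hulled or shrivelled lines read low, while lipids suppress the colour and long amylopectin chains inflate it. Your middling lines may not really be middling. The pilot may also have flattered the relationship, since one or two extremes can carry eight points.

I'd work in this order.

1. Replot what you have. Mark hulled and naked types, then plot residuals against assay date, kit lot and seed source. Assaying seed as it arrived confounds these, and same-day duplicates won't reveal drift. Check whether any pilot lines you repeated have moved.

2. Rerun about ten lines together, including the worst outliers and some pilot lines. Mill them all through a 0.5 mm screen, since coarse particles shield starch, and run the original flours alongside. If the original flours change, suspect run or enzyme lot effects. If only the remilled ones change, it's the grind. Either calls for repeating the panel in random order with one kit lot, duplicates on different days and a barley reference flour in every run.

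3. Measure moisture and total starch on those ten, and express resistant starch per unit starch. Remeasure amylose after dispersing in DMSO and precipitating with ethanol to remove lipids. The concanavalin A kit is convenient because it gives amylose as a share of starch. If the ranking changes, redo amylose on all 48.

4. If the outliers survive, assay their isolated starches. Differences that disappear point to cell walls, protein or amylase inhibitors in the flour. Those that persist point to granule structure, amylopectin or lipid complexes.

Look at the grain of your highest-amylose lines, too. Shrunken kernels suggest a starch synthesis mutation, such as in starch synthase IIa, which can give high amylose but little starch and modest resistant starch.

A weak relationship after all that is a legitimate result for raw barley. If the goal is food, test cooked and cooled samples, where amylose usually predicts better because it retrogrades.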